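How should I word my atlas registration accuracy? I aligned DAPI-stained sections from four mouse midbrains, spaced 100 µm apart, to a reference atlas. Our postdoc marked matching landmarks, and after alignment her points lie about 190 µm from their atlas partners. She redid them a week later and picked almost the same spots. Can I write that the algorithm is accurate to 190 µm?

Best answer: Call it combined annotator and algorithm error. She could be repeatably wrong, and her error can be several times the algorithm's.

To find out, slice the atlas like your tissue, then shift, rotate, warp and recontrast the slices, recording the true mapping G. Register them with your existing settings to get T, and have her mark them blind, picking sections herself. For landmark a, true slice position s and mark h, report |G(h) − a| for her, |T(s) − G(s)| for the algorithm and |T(h) − a| for both. The simulated algorithm figure will be optimistic.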